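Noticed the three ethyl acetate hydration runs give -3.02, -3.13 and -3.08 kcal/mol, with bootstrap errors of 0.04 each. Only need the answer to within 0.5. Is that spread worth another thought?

No, that spread is fine. Your runs have a standard deviation of about 0.06 kcal/mol, which is consistent with bootstrap errors of 0.04 given only three repeats, and far inside your 0.5 tolerance.

Report -3.08 ± 0.03 kcal/mol (mean and standard error of three runs) and move on.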